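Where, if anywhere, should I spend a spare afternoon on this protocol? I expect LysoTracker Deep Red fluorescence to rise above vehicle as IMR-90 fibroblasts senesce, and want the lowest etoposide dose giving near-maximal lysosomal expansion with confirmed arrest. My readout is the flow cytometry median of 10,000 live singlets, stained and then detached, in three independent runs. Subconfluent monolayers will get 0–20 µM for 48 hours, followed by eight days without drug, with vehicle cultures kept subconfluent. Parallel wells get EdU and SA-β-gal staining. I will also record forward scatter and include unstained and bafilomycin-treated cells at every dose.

LysoTracker intensity works as a measure of acidic compartment volume when the compared cells are alive, retain their proton gradients, and have similar size and background fluorescence. Senescent fibroblasts depart from the last two conditions, since they enlarge and accumulate autofluorescent material.

Autofluorescence could mimic a dose response, but it is relatively weak in the far red, and unstained cells at every dose measure what remains. Larger cells could also hold more dye nonspecifically. The matched bafilomycin samples cover this by showing how much signal depends on acidification. Enlargement itself raises lysosomal content per cell, but that is part of the expansion being sought, and forward scatter gives a rough indication of how closely the two track. The dye cannot fully separate volume from acidity, which limits mechanistic interpretation but matters little for choosing a dose.

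The comparison also assumes a proliferating baseline and a settled response. Vehicle cultures left for ten days would become contact inhibited and could gain lysosomal activity, but these are kept subconfluent. Acute drug stress should have largely subsided after eight days of washout. Parallel EdU staining tests whether arrest has persisted, independently of lysosomes, so the conclusion does not rest on SA-β-gal, which is itself lysosomal.

A median can conceal a minority of cells that escaped arrest at low doses, although those cells will appear in the EdU wells. At high doses, the live singlet gate excludes dead cells and clumps. Detachment may cost some dye, but every sample undergoes the same handling, and staining first means that loading occurs in undisturbed cells. Ten thousand events determine a median precisely, while three independent runs show whether the plateau is reproducible.

Each likely departure from the assay's assumptions is therefore already measured or prevented, and the spare afternoon is not needed here. Run the protocol as written and take the lowest dose on the fluorescence plateau at which the parallel wells confirm arrest.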